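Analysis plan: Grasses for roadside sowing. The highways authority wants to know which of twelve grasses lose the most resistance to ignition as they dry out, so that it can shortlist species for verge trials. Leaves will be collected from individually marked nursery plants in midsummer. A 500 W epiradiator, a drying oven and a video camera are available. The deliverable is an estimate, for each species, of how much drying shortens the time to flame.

The estimate is a difference between two delays, so both must be measurable. Grass laid on the disc can ignite at once whether fresh or dry, which would falsely suggest that drying changes nothing. No later analysis could repair this, so heating will be reduced before data collection.

1. We will mount 2-mm wire mesh about 1 cm above the disc. The starting conditions will be 370–400 °C, measured by thermocouple at the unloaded mesh, and a vertical airflow of 0.1 m/s.
2. Samples will be 0.2 g of 2-cm segments. Less may fail to light, and more may make pile height matter.
3. Because these settings have had little independent checking, we will pilot the thinnest dry and thickest fresh leaves. We expect delays of a few seconds. We will raise the mesh if ignition coincides with placement, lower it if samples smoulder without flaming, and then secure it for all runs.
4. Pilot variance will determine the number of plants per species.
5. Each plant's leaves will be divided. One portion will be sealed and tested within 48 hours. The other will be weighed, dried at 70 °C for at least 48 hours, reweighed and tested. Moisture content is (fresh mass − dry mass)/dry mass.
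6. Runs will be filmed at 25 frames per second. Delay in seconds is the frame count from placement to first flame divided by 25.
7. We will check that delays, especially dry ones, do not cluster at the timing limit. If they do, both treatments will be repeated with gentler heating.
8. We will calculate fresh delay minus dry delay for each plant and report species means with confidence intervals, alongside moisture content.

The shortlist will avoid a strict ranking, since the order may largely reflect moisture on the collection day. Whole-plant burns will be needed before any sowing recommendation.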